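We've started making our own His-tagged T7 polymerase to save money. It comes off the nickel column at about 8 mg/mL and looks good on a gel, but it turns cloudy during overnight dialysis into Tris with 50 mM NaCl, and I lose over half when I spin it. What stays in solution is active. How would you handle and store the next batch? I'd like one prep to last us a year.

Keep the salt up, because concentrated T7 polymerase tends to precipitate at low ionic strength.

1. Dilute the eluate promptly to about 2 mg/mL in buffer with 300 mM NaCl. Add 1 mM EDTA before any DTT to catch leached nickel.
2. Dialyze at 4 °C into 20 mM Tris pH 7.9, 150 mM NaCl, 1 mM EDTA, 5 mM DTT, 0.1% Triton X-100 and 50% glycerol. Expect the volume to shrink by half or more.
3. Spin and aliquot. Keep the year's supply at −80 °C and a working tube at −20 °C, avoiding frost-free freezers.

If it still clouds, use 300 mM NaCl and keep the enzyme below a tenth of the reaction volume. Titrate each batch in a small transcription, and try fresh DTT first if activity fades.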